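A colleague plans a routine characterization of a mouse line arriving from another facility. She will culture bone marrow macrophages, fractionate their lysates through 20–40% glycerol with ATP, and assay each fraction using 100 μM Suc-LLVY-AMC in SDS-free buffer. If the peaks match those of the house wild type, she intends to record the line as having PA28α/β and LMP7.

Matching peaks to wild type is the customary check, but it could pass a line with no PA28α/β at all. Despite its powerful effect on purified cores, inherited loss of this activator leaves cleavage on such gradients almost intact. Deleting LMP7 lowers cleavage here with core levels preserved, yet the picture across labs is mixed, and other preparations show comparable or much greater activity.

She should blot for both proteins, with wild-type, PA28α/β-null and LMP7-null macrophages grown alongside the new line. Once the blots verify those controls, she should fractionate equal amounts of their protein and compare cleavage across separate cultures.

Is this certain to give her a usable activity test? No. Either knockout may be indistinguishable from wild type in her hands. The blots will still show abundance, though PA28 docking would need native gels probed for α4, Rpt6 and PA28β.

She may screen by activity wherever a knockout reproducibly moves it up or down, but should enter each protein as present only after seeing its specific band.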